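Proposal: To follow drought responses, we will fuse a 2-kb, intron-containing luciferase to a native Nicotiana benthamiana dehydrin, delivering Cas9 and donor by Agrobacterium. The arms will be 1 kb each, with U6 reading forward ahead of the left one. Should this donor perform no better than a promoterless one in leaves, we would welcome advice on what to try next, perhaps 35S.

Review: The contingency replaces a component after trying it in a single arrangement. Such a trial cannot distinguish a useless part from a badly placed one. Here you could discard a serviceable U6, and put 35S in the same unhelpful spot.

Move the promoter first. U6 that does nothing on the left can give roughly fourfold more knock-in from outside the right arm, reading backward, despite an insert this long. Why is unknown, and the comparison is limited to one locus. Infiltrate both versions beside the promoterless donor, keeping nuclease and guides constant, and compare two-day signals across at least three independent experiments. Advance the winner. Until that is done, neither change promoter class nor settle for the promoterless donor, which may yield no stable lines.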